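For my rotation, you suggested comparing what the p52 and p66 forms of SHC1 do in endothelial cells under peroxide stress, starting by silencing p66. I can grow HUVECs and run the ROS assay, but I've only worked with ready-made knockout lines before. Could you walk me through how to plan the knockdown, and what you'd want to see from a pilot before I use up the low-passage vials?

Use siRNAs against the roughly 330 bases encoding p66's unique N-terminal CH2 domain, since the remaining coding sequence is shared with p52.

1. Order four independent duplexes to test separately, a non-targeting control and an antibody recognising all three SHC1 isoforms.

2. Pilot on spare HUVECs, around passage 5 or 6, at 60 to 70% confluence in six-well plates. Try 5 and 20 nM siRNA with 3 to 5 µl RNAiMAX per well, including mock and untreated wells. Replace the medium after four hours to limit toxicity.

3. Blot at 48 and 72 hours on a 10% gel. Take two exposures, because p66 is usually faintest. Quantify all three bands for every duplex, since untargeted isoforms can rise with one siRNA and fall with another, usually by less than the target.

4. Separately, try 50 to 400 µM freshly diluted peroxide for 30 to 60 minutes on control-transfected cells. Keep density constant and use pyruvate-free medium, since pyruvate consumes peroxide.

Before you thaw the good vials, I'd want at least two duplexes giving 70% or more p66 protein loss in three transfections, with p52 and p46 changing much less. If those shift, carry forward duplexes that affect them differently, so you can check that any ROS effect follows p66. I'd also want healthy monolayers and a peroxide dose giving a clear, submaximal ROS signal. If delivery is poor, try electroporation.

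You can't readily silence p52 alone, so for that comparison we'd deplete all SHC1 and add back siRNA-resistant isoforms individually.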